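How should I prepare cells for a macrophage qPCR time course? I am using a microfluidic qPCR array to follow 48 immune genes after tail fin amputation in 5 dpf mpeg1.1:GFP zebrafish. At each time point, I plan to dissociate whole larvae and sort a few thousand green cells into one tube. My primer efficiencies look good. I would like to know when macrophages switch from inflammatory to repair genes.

The usual first move is a tight GFP gate with autofluorescent cells removed. Unfortunately, metaphocytes, dendritic-like cells, NK-like cells and neutrophils have an active *mpeg1.1* gene too, even in larvae this young. They land in your tube, and your array averages over them. Changing cell proportions could then resemble the switch you are seeking. You need evidence of identity beyond GFP, so steps 1 and 5 matter most.

1. Introduce another macrophage reporter, such as *mfap4* in red, and label neutrophils in a third color if you can. Avoid *irg1/acod1*, which would select for activation state.
2. Prepare the suspension on ice using cold trypsin. Include 1 µM actinomycin D in both digestion and washes to restrain handling responses.
3. Bring nontransgenic, single-color and fluorescence-minus-one controls for every reporter.
4. Select viable, non-autofluorescent singlets, drop those with the neutrophil label, and keep cells that are both red and green.
5. Before the time course, compare that fraction with GFP-only and total GFP cells by qPCR. It should be depleted of metaphocyte (*cldnh*, *epcam*, *prox1a*), dendritic-like (*flt3*, *spock3*, *hepacam2*), NK-like (*eomesa*, *gata3*) and neutrophil (*mpx*, *lyz*) transcripts. Include *rbp4*, *sparc* and *col1a2* for an unidentified population that also turns up. Watch the dendritic-like set closely, as myeloid relatives may express both reporters.
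6. Quantify remaining contaminants with in situ hybridization or single-cell sequencing, and examine GFP-only cells for missing macrophage subsets. Then use identical gates throughout.
7. Assay the same markers in the final samples. Suspect contamination whenever one population's markers climb together.

These cell identities are based on markers, and double labeling is not guaranteed to work, so measure purity for your own line, stage and digestion. If no second reporter holds up, switch to single-cell sequencing with macrophage counts summed per biological replicate, or present a time course of mpeg1.1-positive cells.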